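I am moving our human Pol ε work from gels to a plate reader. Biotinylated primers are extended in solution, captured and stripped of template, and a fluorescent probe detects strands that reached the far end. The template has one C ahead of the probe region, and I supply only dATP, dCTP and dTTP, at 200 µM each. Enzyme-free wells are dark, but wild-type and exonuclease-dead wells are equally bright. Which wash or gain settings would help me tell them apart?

Change the template base before adjusting the reader. When dGTP is missing and the other nucleotides are this concentrated, wild-type Pol ε gets past C about as efficiently as the dead enzyme, mostly by putting in A. Your probe may be correctly reporting equal amounts of product.

Redesign around one A, G or T, leaving out dTTP, dCTP or dATP accordingly. Stay at 200 µM for the other three. Dropping to 80 µM is unlikely to rescue C, and physiological levels can hide the difference at every base. Balance the enzymes by their activity with all four dNTPs, and keep primer-template in several-hundredfold excess to limit repeat attempts on stalled strands.

Your probe cannot see stalled products, so validate the plate against a gel. Take samples at one, two, three and four minutes at 37 °C. The value 100 × full-length / (full-length + stalled) should be steady over time and lower for wild type.

Reports from different groups are mixed, so try all four bases with both enzymes before committing whole plates.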